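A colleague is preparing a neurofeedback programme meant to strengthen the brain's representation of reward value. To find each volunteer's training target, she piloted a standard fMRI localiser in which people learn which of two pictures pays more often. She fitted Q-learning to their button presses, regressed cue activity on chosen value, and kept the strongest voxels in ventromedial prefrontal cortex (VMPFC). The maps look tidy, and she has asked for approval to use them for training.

In learning data, chosen value and confidence in the choice rise together, and VMPFC activity correlates with each. This localiser estimated only value, so the programme could end up training voxels that reflect feeling sure.

She should repeat it with a rating between every choice and its feedback, asking for the probability, from 50% to 100%, that the better picture was selected. Existing button presses cannot supply that information.

Once her learning model reproduces the learning curves, she should enter chosen value and confidence as simultaneous modulators of one cue regressor. Both must be z-scored within participant and run, with serial orthogonalisation disabled so that neither gets first claim on shared variance. She should test each coefficient against zero and run a paired t-test between them, using an independent VMPFC mask because her selected voxels already favour value. She should also report the predictors' correlation, as large overlap weakens both estimates.

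Approval should depend on value surviving this adjustment. Failure would not prove that VMPFC lacks value signals, but it would leave her description of the target unsupported.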